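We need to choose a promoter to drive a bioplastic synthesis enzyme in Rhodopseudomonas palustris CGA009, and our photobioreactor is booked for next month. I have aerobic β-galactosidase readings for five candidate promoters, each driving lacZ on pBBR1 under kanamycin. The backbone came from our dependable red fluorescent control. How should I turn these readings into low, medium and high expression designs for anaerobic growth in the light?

Your ranking is usable only if the cells kept the plasmids. Kanamycin matches gentamicin for pBBR1 carrying mRFP, yet a lacZ cargo or an RSF1010 origin can take it below one plasmid per chromosome while growth and signal continue.

1. Build pilots with gentamicin resistance and select at 300 µg/mL. Point the marker away from the cargo to limit read-through.
2. Expose wild type to each drug under reactor conditions. Record when growth stops, then plate without drug and wait ten days. Prefer quick arrest without survivors.
3. Test both the lacZ plasmid and the real enzyme plasmid, since neither vouches for the other. Run qPCR on mid-exponential total DNA with standard curves of 90–110% efficiency. Divide marker copies by chromosomal dxs copies. Below one, change the marker before increasing the dose.
4. Make that measurement both aerobically and phototrophically. Gentamicin's maintenance advantage in the light is only inferred, and copy number can shift considerably between modes.
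5. Rank the promoters again in well-maintained constructs under reactor conditions, using enzyme activity or RT-qPCR, and choose your three levels from that ranking.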